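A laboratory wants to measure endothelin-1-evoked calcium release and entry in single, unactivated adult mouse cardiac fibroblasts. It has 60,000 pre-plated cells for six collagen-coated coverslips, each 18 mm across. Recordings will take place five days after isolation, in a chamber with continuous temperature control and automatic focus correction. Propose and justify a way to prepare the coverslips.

Model answer: Focus drift during solution changes would ordinarily be the first worry, but the automatic correction deals with it.

What remains undecided is how the cells spend the days before measurement. Growth conditions establish states that do not vanish when a test begins. Thus Acinetobacter grown without shaking goes on to form more biofilm than an equally dense inoculum from a shaken flask, probably because accumulated signals have prepared it to attach.

Here the seemingly innocent preparation is covering the whole coverslip, which gives about 40 cells/mm². On plain glass, such sparse cardiac fibroblasts become myofibroblast-like within about five days. Angiotensin II then evokes less release and no measurable entry. The mechanism is unknown, so a similar loss with collagen and endothelin-1 is only suspected, but it would understate normal signalling.

I would aim above about 300 cells/mm² by placing 10,000 cells in a 10 µL drop on each dry coverslip, checking that the coating does not spread it beyond 6 mm. Medium follows after one to two hours in a humidified incubator. A pilot should compare spotted and spread cells for both calcium responses and α-smooth muscle actin. If the patches remain largely unstained and respond well, I would adopt the drop and measure individual cells away from its edge.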